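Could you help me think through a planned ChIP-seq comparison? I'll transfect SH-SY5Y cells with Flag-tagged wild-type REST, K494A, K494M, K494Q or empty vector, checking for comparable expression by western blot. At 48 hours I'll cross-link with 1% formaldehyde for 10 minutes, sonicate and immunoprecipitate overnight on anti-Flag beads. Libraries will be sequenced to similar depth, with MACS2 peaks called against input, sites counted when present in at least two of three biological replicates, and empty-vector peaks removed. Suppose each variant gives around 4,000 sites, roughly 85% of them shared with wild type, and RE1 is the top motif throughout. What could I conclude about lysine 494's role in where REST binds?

REST recognises the roughly 21-base-pair RE1 element through a cluster of eight zinc fingers, spanning approximately residues 160–410. Lysine 494 lies beyond that cluster, so it would not be expected to read the sequence directly, although it could in principle influence targeting through a modification or a partner protein. Your substitutions test that in complementary ways. Alanine removes most of the side chain, methionine keeps similar bulk without the charge, and glutamine roughly imitates acetylated lysine. All three prevent lysine modification at that position.

Flag ChIP reports only the tagged protein, and REST binds RE1 through its own fingers, so endogenous REST is unlikely to be carrying a defective variant to the right places. Overexpression can fill sites despite a modest loss of affinity, which limits claims about binding strength, but at comparable expression it would not disguise a switch to different sequences. Empty-vector subtraction removes peaks caused by the antibody or beads.

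An overlap of 85% is about what you would expect from repeat experiments on the same factor, because weak peaks fall on either side of the calling threshold. The other 15% is therefore not in itself evidence of retargeting. Plotting wild-type reads at those sites will probably show enrichment just below the cutoff. Report the overlap in both directions, so that readers can also see how much of the wild-type set is retained.

You could conclude that lysine 494 is not required for REST to recognise RE1 and is not a major determinant of where it binds in SH-SY5Y cells under these conditions. Three different substitutions all leave it at thousands of predominantly normal sites with the same motif preference. The residue could still matter for cofactor recruitment, stability or repression, which are separate questions from location.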